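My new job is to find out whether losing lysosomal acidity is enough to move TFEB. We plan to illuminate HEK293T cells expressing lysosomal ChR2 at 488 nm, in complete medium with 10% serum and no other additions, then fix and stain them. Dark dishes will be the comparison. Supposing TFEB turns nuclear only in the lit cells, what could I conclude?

The middle link of this argument is never measured. We would infer that a gradient fell because we opened a route down it. But where a pump is still maintaining that gradient, opening a channel can also change how fast the pump runs, and the balance may tip either way.

In these drug-free cells V-ATPase is running, and ChR2 lowers lysosomal pH over roughly 70–150 seconds. Probably cation efflux eases the voltage opposing the pump, though that is unproven. ChR2 sends TFEB to the nucleus despite this initial acidification. I could therefore say that the stimulation moves TFEB, but crediting lost acidity would mean citing a change I have no evidence for.

ChR2 conducts protons, yet it alkalinises these lysosomes only when V-ATPase is blocked. To ask our question without inhibitors, I'll use lysosomal NpHR3.0, a chloride pump, at 594 nm. First I'll confirm that coexpressed lysosomal pHluorin brightens over one to three minutes while illuminated tag-and-reporter controls stay flat. Whether TFEB will follow is unknown, and chloride and voltage will change too. Only with that pH trace in hand will I interpret the staining.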